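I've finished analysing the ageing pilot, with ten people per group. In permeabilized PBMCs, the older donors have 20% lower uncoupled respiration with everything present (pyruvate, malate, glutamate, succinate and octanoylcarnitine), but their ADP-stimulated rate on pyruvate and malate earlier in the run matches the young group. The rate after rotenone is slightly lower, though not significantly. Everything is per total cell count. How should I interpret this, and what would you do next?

Your result suggests lower maximal electron transfer capacity per cell, but it doesn't locate a defect. Pyruvate and malate with ADP may not push the chain hard enough to expose a lower ceiling, and with ten per group, the rotenone result leaves succinate-linked capacity unresolved.

The main alternative is cell composition, since lymphocyte subsets and monocyte proportions shift with age, and platelets respire without being counted. Check any differentials and viability records, and confirm that each uncoupler titration reached a peak. Octanoylcarnitine at 0.5 mM can also lower uncoupled flux in PBMCs, though whether that varies with age is unknown.

Next, compare the groups at every existing step, with confidence intervals. A gap appearing with succinate suggests a limit in that pathway or downstream, while one appearing only after uncoupling suggests reduced reserve. If octanoylcarnitine went in after uncoupling, look for a downward step and compare the plateaus just before it. I would then repeat with the endpoint prespecified, measuring capacity without octanoylcarnitine and adding flow cytometry and citrate synthase to separate cell mix from mitochondrial content.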